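A cell biologist naturally assumes that a protein found in the soluble fraction was soluble in the cell. Yet the gene regulator YAP1 slips off chromatin during lysis and washing, while the tightly bound histones used as controls stay put. Crosslinking the cells beforehand preserves the association.

A biochemist can be misled similarly by gel filtration. Two proteins held together by opposite charges may emerge apart, because even modest salt screens their attraction while the column dilutes them. Very low salt can keep them together. In both cases, the procedure undoes a weak attachment that existed in the starting material.

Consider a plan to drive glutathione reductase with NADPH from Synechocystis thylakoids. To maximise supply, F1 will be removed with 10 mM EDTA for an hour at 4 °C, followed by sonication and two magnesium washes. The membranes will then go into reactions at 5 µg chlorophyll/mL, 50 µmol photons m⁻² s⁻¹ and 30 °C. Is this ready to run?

The plan breaks one surface attachment and trusts the others to hold, although conditions that loosen one commonly loosen several. The phycobilisomes, which gather light on the membrane's exterior, correspond to YAP1 or the weakly bound partner. Chlorophyll is as falsely reassuring as the histones, since it stays in the membrane and phycobilisomes contain none. Apparently matched reactions will capture less light and deliver less NADPH than they could.

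EDTA releases phycobilisomes together with F1. At this illumination, stripping alone gains about 35%, while stripping and replacing the antennae roughly doubles output. Unlike the earlier cases, this one requires something to come off, so the remedy is repair afterwards.

Add one step after the washes. Per milliliter, combine membranes containing 5 µg chlorophyll with purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. Incubate for 20 minutes in darkness at room temperature, then pellet. Before adding glutathione reductase, confirm that the rate approaches that of reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.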